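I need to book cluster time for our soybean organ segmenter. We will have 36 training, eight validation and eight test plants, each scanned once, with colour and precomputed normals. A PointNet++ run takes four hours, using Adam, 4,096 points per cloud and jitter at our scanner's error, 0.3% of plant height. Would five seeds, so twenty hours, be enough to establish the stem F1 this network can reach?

Leakage between sets is the usual concern, but with one scan per plant and separate plants in each set, you are clear of it. I am more interested in the fact that all your repeats share one very mild perturbation of a small dataset. Such mild changes probably let a model memorise its examples, and repetition then gives a precise estimate of an overfitted model's score.

Your five seeds could agree nicely while all relying on remembered soybean coordinates, and you would report a ceiling that is too low.

Young tomato clouds with colour and normals gain almost nothing from jitter below 1% of height, but can gain about 15 points of stem F1 at 4-11%, where organs lose their visible form. Soybean may differ, so book enough time to find out.

Five settings, σ = 0, 0.02, 0.04, 0.08 and 0.12 on unit-height plants, with three seeds each, come to sixty hours. Reserve twelve more for a higher setting in case the curve is still climbing. Redraw unclipped Gaussian noise at each load, on training coordinates only. Choose from the plateau of validation stem F1, and only then score the eight test plants.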